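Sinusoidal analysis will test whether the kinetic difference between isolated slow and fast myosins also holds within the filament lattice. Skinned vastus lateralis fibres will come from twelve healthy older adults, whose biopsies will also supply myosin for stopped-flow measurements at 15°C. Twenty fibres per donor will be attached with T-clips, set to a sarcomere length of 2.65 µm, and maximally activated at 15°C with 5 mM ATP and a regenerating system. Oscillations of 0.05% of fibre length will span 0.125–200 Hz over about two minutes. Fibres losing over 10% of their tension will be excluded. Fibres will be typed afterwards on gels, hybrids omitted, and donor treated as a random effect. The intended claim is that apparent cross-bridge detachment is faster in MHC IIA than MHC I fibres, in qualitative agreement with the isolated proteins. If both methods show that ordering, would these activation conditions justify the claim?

Detachment requires a cross-bridge to release ADP and then bind ATP, so what matters to me is the nucleotide concentration inside a working fibre. A IIA fibre cycles faster and therefore also consumes ATP and produces ADP faster. If ADP built up in its core, it would slow detachment most in the very fibres I expect to be quickest, and two minutes of activation is long enough for such a gradient to form.

Here, though, 5 mM ATP is well above what the motors need, the regenerating system removes ADP, and 15°C keeps consumption modest in human fibres. Any remaining ADP would tend to narrow the gap between types, so it could not create the ordering I hope to claim. Phosphate may also accumulate somewhat more in IIA fibres. It chiefly affects the force-generating process, however, and I would not expect a modest excess to explain a clear difference in the higher-frequency rate used to estimate detachment.

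Could the measurement itself favour one type? An oscillation of 0.05% is about 0.7 nm per half-sarcomere, small relative to a power stroke, and the frequency range should span the relevant responses of both types at this temperature. Compliance at the clips can shift absolute rates, but mounting and sarcomere length are the same throughout. The tension criterion limits deterioration during the sweep. It may exclude more fast fibres, though I see no reason for that to make the survivors falsely faster than slow ones. Gel typing removes hybrids, and the donor effect stops me treating 240 fibres as 240 people.

I am also asking only for the same ordering in both methods, using the same donors at the same temperature. Strain in the lattice may make the numbers differ from those in solution without harming that comparison. If both show IIA faster than I, I would make the claim about apparent detachment with confidence, and I will use these activation conditions unchanged.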